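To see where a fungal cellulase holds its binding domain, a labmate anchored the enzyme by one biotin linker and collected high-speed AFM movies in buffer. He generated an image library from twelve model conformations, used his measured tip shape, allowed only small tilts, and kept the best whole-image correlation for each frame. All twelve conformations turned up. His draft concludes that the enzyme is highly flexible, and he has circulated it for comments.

That diversity could come from the fitting. An enzyme on one linker wobbles from one scan line to the next, and whole-image correlation can reward a wrong conformation for covering the jagged border. Neither tip measurement nor tilt limits prevent this.

He should rebuild the library from many snapshots, drawing a new random pose around the initial one for every line, with borders at least as jagged as his data show. He should then train a network to classify and denoise those images, apply it to his movies, and fit orientation last, using only the assigned conformation. The flexibility claim should wait until then.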